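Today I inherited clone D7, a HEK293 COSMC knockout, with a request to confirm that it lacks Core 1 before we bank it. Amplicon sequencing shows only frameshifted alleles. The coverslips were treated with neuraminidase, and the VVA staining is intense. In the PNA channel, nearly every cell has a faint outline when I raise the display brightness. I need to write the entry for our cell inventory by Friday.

The natural first move is to reclone, or to dilute the PNA until the outlines vanish. Neither answers the question. Unedited contaminants should appear as occasional bright cells, and dilution would hide real binding too. These outlines could be Core 1, since COSMC2, once written off as a pseudogene, appears to keep some C1GALT1 functional without COSMC.

What I need most is a C1GALT1 knockout of the parent to define background. I will run it beside D7 and wild type by flow cytometry, all neuraminidase-treated, with no-lectin and sugar-competition controls. Then I will compute (D7 − background) / (wild type − background) as relative PNA binding.

If D7 matches the synthase knockout, I can record no detectable Core 1 by PNA. If it sits higher, I will delete COSMC2 using gene-specific guides and primers, look for loss of signal, and check whether adding it back restores staining. That mechanism has been little tested beyond lectin stains.

Friday's entry will read, "Core 1 is strongly reduced, and faint staining may reflect COSMC2-supported synthesis."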